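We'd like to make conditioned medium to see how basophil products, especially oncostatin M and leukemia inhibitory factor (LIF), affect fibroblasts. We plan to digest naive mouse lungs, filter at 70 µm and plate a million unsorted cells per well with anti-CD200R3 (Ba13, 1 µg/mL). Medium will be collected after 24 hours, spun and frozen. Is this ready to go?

Your collection assumes that whatever appears after stimulation will still be there a day later. Living cultures keep turning things over, so a passing signal can fall entirely between observations. When lung macrophages are tracked with dye, for instance, dendritic cells can briefly pick it up during allergen challenge, and the final check misses it.

Your passing signal may be LIF, which can be elevated at 3 hours and no longer at 24. You could end up dismissing its effect on fibroblasts that never received any extra.

The antibody is a second, unexplained problem. Ba13 at your dose can yield no induced LIF, oncostatin M or IL-4 at either time.

Use anti-FcεRIα (MAR-1) at 1 µg/mL instead, with no priming, and collect at 3 hours, when there's less spontaneous release. Prepare isotype-treated medium alongside it. Results elsewhere are mixed, so compare both antibodies and times on a small scale, and confirm by ELISA that all three cytokines exceed isotype before treating fibroblasts.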